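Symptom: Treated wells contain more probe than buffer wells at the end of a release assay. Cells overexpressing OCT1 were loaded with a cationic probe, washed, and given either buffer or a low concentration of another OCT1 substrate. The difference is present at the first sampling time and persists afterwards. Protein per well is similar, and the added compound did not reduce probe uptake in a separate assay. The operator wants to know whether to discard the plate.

Likely cause: The added substrate may be inhibiting efflux, possibly from inside the cell. This can roughly double retention within two minutes, even well below its uptake Km. Neither low S/(Km + S) nor uninhibited uptake rules it out.

Action: Keep the data. Repeat with samples at 0, 0.5, 2, 5 and 10 minutes, include empty-vector cells, and measure both compounds in lysates. Equal starting loads followed by treated-to-buffer ratios above one, only in OCT1 cells, support real inhibition. Evidence for the size is limited, so measure each pair separately.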